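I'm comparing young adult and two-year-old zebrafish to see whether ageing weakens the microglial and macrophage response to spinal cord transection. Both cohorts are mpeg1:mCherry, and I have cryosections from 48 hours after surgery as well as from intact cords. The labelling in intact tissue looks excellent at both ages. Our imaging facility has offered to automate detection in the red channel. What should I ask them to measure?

Add an L-plastin stain in far-red and have them detect every positive cell with an intact nucleus, without filtering on mCherry. After retinal lesions, many macrophage-like cells lack this reporter even though healthy tissue labels almost completely. If cord behaves similarly, an apparent age effect could merely reflect reporter expression. That is uncertain, so obtain the mCherry-negative share of L-plastin-positive cells for each age and condition.

Verify on neighbouring slides that H&E shows predominantly macrophages and Mpx reveals few neutrophils. Where neutrophils are numerous, deduct their density before comparing ages.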